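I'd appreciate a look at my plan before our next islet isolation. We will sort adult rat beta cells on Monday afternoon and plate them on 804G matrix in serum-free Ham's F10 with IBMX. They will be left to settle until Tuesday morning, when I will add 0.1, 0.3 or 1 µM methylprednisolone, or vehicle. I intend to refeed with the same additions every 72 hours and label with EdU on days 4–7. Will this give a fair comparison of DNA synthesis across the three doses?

Yes, it will. A settling period becomes a problem in this system when it runs for many days, because rat beta cells that first meet methylprednisolone on day 6 no longer increase their DNA synthesis, despite being viable. Yours settle only from Monday afternoon to Tuesday morning. They remain responsive through day 3, so an overnight attachment leaves you comfortably within the responsive period, and you need no extra arm to compare starting days.

Add the three doses on Tuesday, keeping the solvent concentration equal in all wells, including the vehicle controls. On Friday, which is day 4, renew the medium and treatments and include 10 µM EdU. The response takes about three days to develop, so the label goes in at the right time. Fix the cells 72 hours later, on Monday.

Score the fraction of beta cells that are EdU-positive, and compare each dose with vehicle from the same preparation. Use independent isolations as your biological replicates, and go ahead on the schedule you have written.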